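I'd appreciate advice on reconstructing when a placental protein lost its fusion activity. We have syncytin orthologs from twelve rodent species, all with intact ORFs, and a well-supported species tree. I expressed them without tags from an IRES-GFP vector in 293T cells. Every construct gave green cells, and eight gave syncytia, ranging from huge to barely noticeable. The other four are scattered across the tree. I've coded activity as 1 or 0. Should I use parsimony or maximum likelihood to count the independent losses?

Secure the four zeros before fitting either model, because each false zero could create a loss that never happened. Weak fusogens can score negative when followed by IRES-GFP, and your panel already includes marginal activity. Fluorescence reflects separate translation of the reporter, so it doesn't establish that enough syncytin was present. Support for this risk is qualitative, with no established mechanism or known frequency in syncytins. Your own retest will show whether it applies.

1. Rebuild the four negatives as untagged ORFs with no other cistron, all in one backbone. This matters most and comes before any tagging. Include the borderline cases and a strong ortholog. Clear positives can keep their 1, but move all twelve if you want to reconstruct activity levels.
2. Transfect 293T cells, with empty vector and a known fusogen alongside. Repeat those controls in any other line. Rodent cells are not automatically permissive, and a failed positive control voids that line's negatives.
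3. Put the GFP plasmid in companion wells, or show that co-transfecting it preserves weak positives. Find syncytia by staining F-actin and nuclei.
4. Record their frequency, and size at least 30 across four wells per fusing construct, using diameter = (first measurement + second measurement) / 2. Compare by Kruskal-Wallis and Dunn's tests.
5. Keep the reporter plasmids for assessing transcript presence, and add tags later for protein expression and location. Check each against its own unmodified ORF at 18 and 48 hours. Tolerance by your strongest ortholog cannot vouch for the rest.
6. Recode any reproducibly rescued ortholog as 1, noting construct-dependent detection. Describe the remainder as having no detectable fusion under these conditions, and investigate expression and surface delivery.

Then reconstruct by maximum likelihood, with parsimony as a cross-check. Run the remaining negatives once as 0 and once as unknown, so readers can see which inferred losses rest on them.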